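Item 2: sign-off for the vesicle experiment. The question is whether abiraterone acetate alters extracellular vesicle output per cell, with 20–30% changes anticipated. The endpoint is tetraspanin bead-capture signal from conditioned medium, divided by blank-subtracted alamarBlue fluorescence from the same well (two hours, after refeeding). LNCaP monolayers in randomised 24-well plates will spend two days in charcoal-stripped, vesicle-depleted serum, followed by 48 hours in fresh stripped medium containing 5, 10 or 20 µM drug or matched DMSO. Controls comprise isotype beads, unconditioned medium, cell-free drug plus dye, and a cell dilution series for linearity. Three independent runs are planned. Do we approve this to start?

The bead signal reports captured tetraspanin-bearing material, and alamarBlue reports how much resazurin a well reduces in two hours. For their ratio to mean vesicles per cell, the first must track vesicle abundance and the second must track cell number equally well in every treatment.

The numerator looks reasonably protected to me. Isotype beads cover nonspecific binding, while depleted serum and unconditioned medium cover vesicles brought in with the feed. Tetraspanin content per vesicle could shift, but that limits the wording of the result without preventing a useful experiment. Randomisation and matched DMSO deal with position and solvent.

The denominator needs another step, because dye reduction is cell number multiplied by reducing activity per cell. Cell-free drug plus dye tests for direct chemical interference, but contains no metabolism for the drug to alter. The dilution series shows that more cells in the same state give proportionally more signal. Neither shows that a treated cell reduces as much dye as a vehicle cell. These are androgen-responsive cells, already deprived of steroids, receiving a steroidal drug at concentrations that could change their size, redox balance and mitochondrial activity. Refeeding removes extracellular drug, but I would not expect it to undo 48 hours of adaptation.

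I cannot say that such a shift will occur, but it would not need to be large. If reduction per cell fell by 20% with secretion unchanged, the ratio would rise by 25%, squarely within the anticipated effect. It could also be dose dependent and recur in all three runs, so replication would make it more convincing without exposing it. Counting the cells would remove that ambiguity for little extra work, using the same wells.

I would approve the start with one amendment: make a direct nuclear count the denominator. After collecting the conditioned medium, add Hoechst with the refeed and image each well, avoiding washes because LNCaP cells detach easily. AlamarBlue can follow as a secondary metabolic reading, and if the two normalisations disagree, the count decides the result.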